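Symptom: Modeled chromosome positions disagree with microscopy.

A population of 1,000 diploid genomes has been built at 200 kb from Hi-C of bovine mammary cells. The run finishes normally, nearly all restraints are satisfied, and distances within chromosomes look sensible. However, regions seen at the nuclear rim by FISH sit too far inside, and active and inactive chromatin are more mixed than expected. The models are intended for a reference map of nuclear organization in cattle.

Lower the final interchromosomal probability cutoff to about 0.002 and rebuild, leaving the intrachromosomal setting as it is. Even 0.008 is too high. A contact at 0.002 falls in only two of your structures and is easily mistaken for noise, but such contacts are plentiful enough to steer whole chromosomes and help separate the compartments. Optimizing for longer cannot restore them, and a good violation score describes only the restraints you included.

Introduce contacts from most to least probable, cycling between assignment to structures and coordinate optimization until each stage converges. Repeat from independent starts. If radial profiles change more between the last cutoffs than between repeats, they still depend on the cutoff. Judge the outcome against FISH measurements kept out of the fit.

If the library contains few contacts between chromosomes, add lamin DamID and FISH restraints where available.

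The recommended value comes from idealized fibroblast simulations, so shallow or noisy maps need particular care. If you change the bin size, population size or software, simulate a map from a known population, rebuild it three times at each of several cutoffs and choose one that recovers the known profiles.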